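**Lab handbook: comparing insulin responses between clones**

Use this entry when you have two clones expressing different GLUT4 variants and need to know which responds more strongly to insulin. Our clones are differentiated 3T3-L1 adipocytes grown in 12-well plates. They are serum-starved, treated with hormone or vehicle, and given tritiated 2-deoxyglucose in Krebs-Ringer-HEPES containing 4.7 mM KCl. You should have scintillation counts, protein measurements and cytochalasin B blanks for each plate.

1. Check whose receptor carries the signal. With the endogenous receptor of Xenopus oocytes, even 2 mM K⁺ can obscure insulin stimulation, which calls for treating and assaying in isotonic K⁺-free solution.
2. Keep the normal buffer here. These are mouse adipocytes, which respond strongly to insulin at physiological K⁺.
3. Subtract the cytochalasin B blanks and divide by protein, to correct for nonspecific counts and the amount of cells.
4. Compare the clones across independent experiments, showing basal and stimulated uptake beside the fold change, because clones can start from different baselines.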